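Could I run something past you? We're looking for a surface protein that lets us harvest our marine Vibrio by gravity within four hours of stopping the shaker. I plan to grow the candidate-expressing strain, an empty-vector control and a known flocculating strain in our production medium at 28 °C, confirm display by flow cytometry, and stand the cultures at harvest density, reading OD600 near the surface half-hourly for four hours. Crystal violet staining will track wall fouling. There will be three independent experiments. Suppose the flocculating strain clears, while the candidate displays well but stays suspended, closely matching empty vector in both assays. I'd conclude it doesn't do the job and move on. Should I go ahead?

What you need is for cells to leave the upper liquid within four hours, so I'm asking whether useful settling could happen without your readings showing it. Cells can stay suspended, sink, stick to the wall or gather at the surface. A Vibrio pellicle or floating clumps could keep a near-surface OD high despite aggregation. However, that would be unlikely to reproduce the empty-vector time course, and it still wouldn't give you a sediment to collect. Wall attachment could mimic settling by lowering the OD, but you track it with crystal violet, and the candidate matches the control there too.

Might the protein never have had a fair chance? Flow cytometry showing good display argues against failed export, wholesale shedding or expression in only a small minority. It doesn't prove correct folding, and capsule or lipopolysaccharide could keep the protein from reaching neighboring cells. Salt might also weaken adhesion, while swimming could counter the settling of small clusters. Yet these are all features of your construct, host and production medium. They could explain a failure without making it any less of a failure for your process.

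I also wonder whether there are enough collisions and enough time for flocs to form. You are testing at harvest density over the actual deadline, and the flocculating strain clearing shows that the vessel and sampling method can reveal success. Small aggregates might escape notice by OD, but if they remain suspended at four hours, detecting them wouldn't change your decision.

I would go ahead as planned. If the results come out as you describe, I'm confident that the risk of discarding a useful candidate is low. It would be fair to conclude that this protein, as displayed in your strain under production conditions, doesn't deliver gravity harvest within four hours, and to move on.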